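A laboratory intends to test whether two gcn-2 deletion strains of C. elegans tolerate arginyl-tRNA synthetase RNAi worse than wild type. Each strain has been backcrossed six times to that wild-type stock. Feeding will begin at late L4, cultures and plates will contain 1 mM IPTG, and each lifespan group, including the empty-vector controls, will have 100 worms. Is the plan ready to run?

Background mutations are the familiar concern in lifespan work, but two separate alleles, both backcrossed, answer it well.

Less conspicuous is that a procedure designed to abolish a function is being borrowed to strain it. When the function is essential, the distinction matters. Protective systems can probably stretch a reduced supply, but cannot replace one that has all but vanished.

In this plan, standard induction would deplete the synthetase so far that wild type gains no visible advantage from gcn-2. All three strains can be expected to lose roughly two-fifths of their lifespan, and the agreement between alleles would lend weight to a mistaken negative.

The plan is not ready until induction has been adjusted to give partial knockdown. Start with 0.25 mM IPTG in the cultures, where the mutants live about a tenth less than wild type, and bracket it with 0.1 and 1 mM, since few doses have been characterised. Hold bacterial density steady and use one induction time between two and four hours. The plates need calibrating too, so match them to the cultures at first. Prepare the large batch only after finding a condition that shortens wild-type life by about 15–20%.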